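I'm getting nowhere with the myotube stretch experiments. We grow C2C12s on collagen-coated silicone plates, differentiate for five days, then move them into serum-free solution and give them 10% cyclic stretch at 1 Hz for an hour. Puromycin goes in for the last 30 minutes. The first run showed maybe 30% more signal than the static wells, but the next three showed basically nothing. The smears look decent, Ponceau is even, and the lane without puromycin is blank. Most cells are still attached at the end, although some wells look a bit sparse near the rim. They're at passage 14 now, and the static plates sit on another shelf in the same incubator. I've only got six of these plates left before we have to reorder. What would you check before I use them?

I'd check the medium change first. Fresh medium, fluid shear and serum withdrawal all disturb mTORC1 signaling, and could swamp a small stretch effect. Switch to serum-free DMEM two to four hours beforehand, then add puromycin to 1 µM from a small, warm volume. If your solution is just salts and glucose, missing amino acids become my main suspect.

Timing comes next, because an hour may be too early for synthesis to rise. Blot your existing lysates for phospho-p70S6K and phospho-ERK. If they rose, the cells felt the stretch, and I'd label later. If neither did, measure the actual strain using ink dots on a used membrane, and look for myotubes lifting, especially given those sparse rims.

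Passage 14 isn't necessarily too old, but thaw an earlier vial if fusion has declined. Use ordinary plastic to confirm that 100 nM insulin increases labeling in your revised medium before spending any silicone plates.

Then use two plates for a pilot, labeling during the last 30 minutes of stretch and at three hours afterward. Keep static controls on silicone beside the stretcher, and try day four if the cells are peeling. Save four plates for repeating the better condition. If signaling rises but synthesis stays flat at both times, the first 30% was probably noise, and I'd try electrical pulse stimulation before reordering.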